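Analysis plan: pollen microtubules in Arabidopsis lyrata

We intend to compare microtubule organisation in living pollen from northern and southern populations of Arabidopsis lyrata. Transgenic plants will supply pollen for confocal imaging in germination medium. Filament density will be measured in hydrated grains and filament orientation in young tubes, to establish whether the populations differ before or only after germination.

Tagged tubulin would be the customary first choice, but in cultured A. thaliana grains it remains largely diffuse, and EB1 fusions also fail. The MAP4 microtubule-binding domain reporter LAT52::mCherry-MBD labels grains and tubes in Col-0, so we will start there. Outcomes differ among laboratories and may differ in A. lyrata. We will therefore test two or three lines per population at both stages, requiring filaments that withstand DMSO but disappear after 15 minutes in 1.5 μM oryzalin. Density and orientation will be measured in lines meeting that requirement.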